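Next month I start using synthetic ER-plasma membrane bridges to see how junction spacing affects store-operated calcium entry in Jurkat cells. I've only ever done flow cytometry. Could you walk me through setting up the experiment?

Start with flow, which measures store-operated entry well in Jurkats.

- Electroporate mCherry-tagged short, medium and long bridges, plus a single-anchor control, and assay 18 to 24 hours later.
- Load 1 to 2 µM Indo-1 AM for 30 minutes at 37 °C, then wash and rest for 15 minutes. Use Fluo-4 if you lack a UV laser.
- Record one minute in calcium-free buffer, add 1 µM thapsigargin for ten minutes, then restore 2 mM calcium and record five more.
- Compare the add-back slope and peak at matched mCherry levels, using negative cells as internal controls and ionomycin as a positive control.

Confirm by TIRF or confocal that each bridge forms junctions and admits STIM1, since tight gaps can exclude it. Linkers may also change targeting, which total mCherry won't reveal, so check that junctions have similar bridge signal, area and position before attributing a difference to spacing. Practise the additions on untransfected cells first, keeping temperature constant.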